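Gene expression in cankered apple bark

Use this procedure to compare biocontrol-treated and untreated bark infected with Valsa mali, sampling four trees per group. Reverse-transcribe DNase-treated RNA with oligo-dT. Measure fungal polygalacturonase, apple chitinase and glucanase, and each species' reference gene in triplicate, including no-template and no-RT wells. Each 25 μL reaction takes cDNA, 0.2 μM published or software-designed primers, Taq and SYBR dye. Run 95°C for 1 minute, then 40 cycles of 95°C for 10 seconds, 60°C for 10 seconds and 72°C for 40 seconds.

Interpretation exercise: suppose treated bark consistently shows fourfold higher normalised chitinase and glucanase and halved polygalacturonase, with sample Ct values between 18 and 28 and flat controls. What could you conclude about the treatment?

I'll follow the transcripts from the bark onwards. Apple RNA comes mostly from living cells, and fungal RNA from whatever mycelium is present. If treatment reduces the amount of fungus, raw polygalacturonase signal will fall without any change in regulation. Normalising to the fungal reference accounts for that, just as the apple reference accounts for differing amounts of living host tissue. Losses in extraction and reverse transcription should also largely cancel within each pair. Any genomic DNA surviving the DNase is negligible, given the flat no-RT wells.

Next the cDNA becomes fluorescence, and SYBR will report any double-stranded product. Could primer dimers be supplying the signal? They form most readily when template is scarce, yet the no-template wells stay flat for 40 cycles while the samples cross threshold at 18 to 28. That makes dimers a poor explanation. An off-target cDNA product would escape those controls, but to create a fourfold rise it would have to supply roughly three quarters of the treated signal, and do so for two separate primer pairs. I find that unlikely. A melt curve or gel would be a cheap confirmation of product identity.

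Finally, the Ct values become ratios. Fourfold is about two cycles, whereas halving is only one, so modest drift in a reference gene matters more for the fungal result. Nothing here points to such drift, but I would treat that magnitude as more approximate.

I would conclude that treatment raises apple chitinase and glucanase transcripts about fourfold and roughly halves polygalacturonase expression relative to the fungal reference. That is consistent with stronger host defence and reduced expression of a fungal virulence factor. It does not by itself show changed enzyme activity, smaller cankers, or whether the effect on the fungus is direct.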